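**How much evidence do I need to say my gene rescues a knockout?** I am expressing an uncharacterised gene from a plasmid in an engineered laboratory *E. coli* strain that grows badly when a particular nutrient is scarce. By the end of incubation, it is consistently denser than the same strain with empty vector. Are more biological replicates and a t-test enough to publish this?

**Best answer:** Replication cannot tell you whether your gene helps or your empty vector hurts. Some backbones harm their host in a way that cloning relieves. In GR536, for instance, pBAD30 promotes lysis by a resident ϕ80 prophage, and an unrelated insert can pass for a rescuing gene.

Your most informative move is to include the host with no plasmid and the vector with a nonfunctional insert. If those keep up with your construct, the effect is probably spurious.

Follow all four cultures about every six minutes, watching on a linear plot for setbacks before OD600 reaches 0.25 or so. Lysed cultures can recover before your endpoint. Repeat with plentiful nutrient, where continued lysis points away from starvation. Also centrifuge samples near any setback and test serial supernatant dilutions for plaques on a sensitive strain.

Should the empty vector prove harmful, switch to an inactive-insert or cloning-site-deleted version and check it the same way. Claim rescue only for an advantage specific to nutrient restriction.

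The evidence for this problem covers one host–vector pair, and the mechanism is unknown. If your empty vector passes, keep it.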